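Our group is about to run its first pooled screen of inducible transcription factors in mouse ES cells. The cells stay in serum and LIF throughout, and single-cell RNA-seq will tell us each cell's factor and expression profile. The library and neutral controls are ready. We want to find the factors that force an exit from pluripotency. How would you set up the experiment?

Most people would induce for three to five days, reasoning that LIF makes differentiation slow. That delay costs you the strongest candidates. Potent factors rewrite expression in 12–24 hours, after which their cells proliferate poorly and die more often as the rest of the pool expands. A factor that costs one doubling a day keeps only about an eighth of its relative representation by day 3.

Make your main collection at about 24 hours. Add one near 72 hours only as a supplement for slow factors, and retain early hits whatever it shows. This timing has not been widely tested, so first follow a few strong and weak factors separately, recording markers, counts, and death at 12, 24, 48, and 72 hours.

To call hits, drop the library's own genes, take about 50 principal components, and standardize each cell's distance from the control centroid against the controls' own distances. Use a Mann–Whitney test at adjusted P < 0.01, verify that pluripotency markers decline, and give each factor's cell count.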